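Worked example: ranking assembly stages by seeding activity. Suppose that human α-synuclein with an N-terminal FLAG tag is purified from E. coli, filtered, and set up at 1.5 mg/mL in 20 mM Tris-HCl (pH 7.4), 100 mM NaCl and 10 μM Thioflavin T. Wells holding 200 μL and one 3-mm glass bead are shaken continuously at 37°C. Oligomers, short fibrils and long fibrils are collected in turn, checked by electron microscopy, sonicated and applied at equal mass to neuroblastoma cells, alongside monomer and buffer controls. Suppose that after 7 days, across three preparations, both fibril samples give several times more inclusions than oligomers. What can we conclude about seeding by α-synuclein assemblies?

I first ask whether a shaking protocol established for untagged α-synuclein suits this version. It relies on a soluble, disordered monomer whose central region stacks into amyloid. FLAG adds charge at the N-terminus, outside the main fibril core, and could shift assembly rates. But the stages are checked by electron microscopy and all carry the same tag, so altered timing wouldn't undermine the comparison. The tag would have to selectively change one stage's activity severalfold, which seems unlikely.

Next I consider sonication, which relies on fibrils being brittle and creates more growing ends. It will make short and long fibrils more alike, so their original lengths no longer describe what the cells receive. That limits any claim about length, but leaves a meaningful comparison between fibril fragments and the oligomer preparation.

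I also wonder whether the inclusions are simply retained input. That depends on the unspecified stain: total α-synuclein staining would include added material, whereas a readout of recruited cellular protein would not. FLAG co-staining helps make that distinction. The ranking itself is what I'd expect from templating, since fibril ends offer an ordered growth surface that most early oligomers lack.

I conclude that, at equal mass and after sonication, fibrillar preparations induce inclusions several times more effectively than these oligomers in these cells over seven days. With inclusions scored as recruited cellular protein, fibrils are the better seeds. I wouldn't extend that ranking to intact fibril length, activity per particle or toxicity.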